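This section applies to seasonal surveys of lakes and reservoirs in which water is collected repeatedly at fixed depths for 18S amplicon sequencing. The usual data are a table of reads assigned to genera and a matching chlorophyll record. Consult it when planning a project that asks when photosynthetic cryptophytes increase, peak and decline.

Cryptophytes lacking visible chloroplasts can be numerous and appear to share genus assignments with phototrophs. Excluding CRY1 and Goniomonas therefore cannot guarantee a photosynthetic series.

1. Preserve cells on every date, because the plastidic fraction varies too much for a fixed correction. Store one aliquot in Lugol's. Fix another with Lugol, formaldehyde and thiosulfate, filter at 0.8 µm within 24 hours, and freeze.
2. Perform CARD-FISH with CryptoB and CRY1 probes separately, adding DAPI, to identify cryptophytes regardless of pigment.
3. Score each positive cell for chloroplast autofluorescence, since this defines the result. Verify probe specificity and include known phototrophs to detect fading.
4. Report plastidic positives divided by all eukaryotes, times eukaryotes per milliliter, as each depth's photosynthetic curve. Settling-chamber counts of chloroplast-bearing cryptophytes also serve.
5. Plot reads, aplastidic cells and pigments separately to expose disagreements.

The supporting evidence is sparse and partly inferred. Filtered reads may suffice at a site once season-long counts show few aplastidic cells outside the excluded lineages.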